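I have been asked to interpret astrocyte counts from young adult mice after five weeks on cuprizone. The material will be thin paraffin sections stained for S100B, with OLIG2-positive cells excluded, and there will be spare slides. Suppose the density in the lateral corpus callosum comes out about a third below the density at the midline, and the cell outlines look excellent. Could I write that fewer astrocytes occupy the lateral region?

I could not write that yet. In this kind of preparation, S100B can miss a third or more of GFAP-positive cells laterally while labeling nearly all of them at the midline. That alone could produce my whole difference. Good outlines only tell me about cells that stained, and removing oligodendroglia adds none of the missing ones back.

I don't know why those cells are missed. They might be a separate subpopulation, too faintly stained, or GFAP processes scored against a neighbor's nucleus. Nor can I scale my counts up, because the size of the gap may differ with my antibody and preparation.

I will co-stain spare slides from about three mice for S100B, GFAP and DAPI. In blinded z-stacks with identical settings, I will count confirmed astrocyte cell bodies lacking S100B, with the midline as my positive control. If the gap exists only in flat images, I will fix the scoring and keep S100B. Otherwise, I will recount both regions with GFAP and report GFAP-positive cells, since GFAP may be incomplete too.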